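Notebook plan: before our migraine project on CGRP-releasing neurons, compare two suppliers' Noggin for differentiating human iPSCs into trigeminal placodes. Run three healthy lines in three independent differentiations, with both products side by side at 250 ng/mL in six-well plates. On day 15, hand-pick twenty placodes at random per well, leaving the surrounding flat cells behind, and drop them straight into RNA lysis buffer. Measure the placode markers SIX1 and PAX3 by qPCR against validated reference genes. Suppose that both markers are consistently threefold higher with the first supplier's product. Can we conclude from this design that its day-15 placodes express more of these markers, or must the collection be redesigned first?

Let's see how large a threefold difference is beside the noise. It amounts to about 1.6 qPCR cycles, whereas technical replicates usually agree within a few tenths of a cycle. Twenty placodes should give us thousands of cells, so we are unlikely to be short of template, and validated reference genes take care of differences in total material. Random picking averages over variation within a well, while consistency across three lines and three differentiations makes a lucky well an unconvincing explanation.

We should ask whether flat cells carried along with the placodes could dilute one set of samples. Even if those cells expressed neither marker and the first supplier's samples were perfectly pure, they would have to contribute two thirds of the RNA in the second supplier's samples. A thin fringe around a compact, multilayered cluster is unlikely to do that, let alone in every run. And if one product simply makes more placodes, that would shift a whole-well measurement, but we are taking the same number from each well and leaving the rest behind.

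Could handling change the transcripts? Picking takes minutes, both conditions receive the same treatment, and immediate lysis stops further expression changes. We have no lengthy dissociation, sorting or replating step in which one population could be preferentially lost.

The products might differ in active Noggin per nanogram, and their placodes might mature at different rates or contain different proportions of marker-positive cells. Those would be explanations for higher expression at this dose on day 15, though, and would leave the observation intact. We aren't claiming more transcript in every cell or a better eventual yield of CGRP neurons.

We can keep the collection as planned. Given that consistent result, we can confidently conclude that day-15 placodes made with the first supplier's Noggin at 250 ng/mL express about threefold more SIX1 and PAX3 mRNA.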